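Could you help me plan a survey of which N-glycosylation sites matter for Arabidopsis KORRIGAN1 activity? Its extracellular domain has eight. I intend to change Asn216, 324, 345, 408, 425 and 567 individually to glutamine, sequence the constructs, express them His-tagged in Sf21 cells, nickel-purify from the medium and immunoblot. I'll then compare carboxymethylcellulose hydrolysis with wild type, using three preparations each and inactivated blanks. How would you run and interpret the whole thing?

Your comparison depends on each substitution removing one glycan, so I would first consider whether it could also prevent attachment elsewhere. Oligosaccharyltransferase acts largely on local sequence as the chain enters the ER, and interference mainly concerns overlapping or very closely spaced sites. Your closest pair, 408 and 425, is 17 residues apart. To mislead you, another important site would have to lose its glycan on a substantial fraction of molecules, which is unlikely here. Your blot provides a rough check, since one insect glycan contributes only about 1–2 kDa.

A more practical consideration is that mutants may be secreted at different levels. A twofold yield difference would mimic a twofold activity difference if you assayed equal volumes. Matching the amount of KORRIGAN1 by quantitative anti-His blotting, within its linear range, deals with that.

I would go ahead, expressing wild type alongside each set of mutants and exchanging all preparations into the same buffer. Run them side by side with and without PNGase F, remembering that core alpha-1,3-fucosylated glycans resist it. Incubate equal enzyme amounts with about 0.1% carboxymethylcellulose near pH 6 and 30 °C, with calcium held constant. Measure reducing ends over an interval where wild type is linear, subtract each preparation's inactivated blank, and report activity relative to wild type, with secretion yield listed separately.

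Lower activity per unit protein means that the site matters for producing fully active enzyme. Poor yield with normal specific activity points to folding or secretion, and no change means that the site is individually dispensable in this assay. For any hit, changing the sequon's serine or threonine to alanine helps distinguish glycan loss from an effect of replacing asparagine. Your conclusions will cover these six sites, so add the remaining two if you want to speak for all eight.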